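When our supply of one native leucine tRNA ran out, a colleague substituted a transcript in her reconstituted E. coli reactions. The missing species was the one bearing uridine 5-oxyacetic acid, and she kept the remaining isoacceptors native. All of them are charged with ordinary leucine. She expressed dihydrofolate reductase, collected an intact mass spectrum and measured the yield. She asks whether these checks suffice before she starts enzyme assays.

Swapping one tRNA and keeping the rest native is the usual shortcut, and its flaw is that native neighbors can take over the transcript's codons, even on hyperaccurate ribosomes. That corrupts a product when synonymous codons are meant to carry different residues, which calls for an all-transcript set.

Here, however, every isoacceptor delivers leucine. Whichever one wins, the protein is identical, so her mixture can stay. She should compare the observed mass with the calculated mass, confirm that she has enough full-length enzyme, and proceed with her assays.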